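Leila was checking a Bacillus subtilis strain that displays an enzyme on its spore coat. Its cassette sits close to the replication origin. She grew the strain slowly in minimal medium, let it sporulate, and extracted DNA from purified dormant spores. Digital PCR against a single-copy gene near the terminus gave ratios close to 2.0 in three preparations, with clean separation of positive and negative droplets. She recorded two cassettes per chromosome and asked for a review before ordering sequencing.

Leila's interpretation is sound. A terminus reference inflates the count of an origin-proximal insert when the DNA comes from cells partway through replication, even very slowly growing ones. That situation calls for a reference beside the insert. Her DNA, however, came from purified dormant spores, whose chromosomes have finished replicating. Origin and terminus are therefore equally represented, and her existing reference serves perfectly well. She should keep the entry of two copies and go ahead with sequencing to learn how they are arranged.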